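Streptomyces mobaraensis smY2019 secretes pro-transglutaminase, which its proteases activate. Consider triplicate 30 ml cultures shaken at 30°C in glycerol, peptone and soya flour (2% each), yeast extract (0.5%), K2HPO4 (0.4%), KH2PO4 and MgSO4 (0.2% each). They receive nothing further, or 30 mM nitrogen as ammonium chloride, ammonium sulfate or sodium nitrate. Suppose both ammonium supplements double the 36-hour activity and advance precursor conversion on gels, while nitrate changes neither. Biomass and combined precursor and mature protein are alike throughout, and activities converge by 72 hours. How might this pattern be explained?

Ammonium most likely brings forward the proteolytic activation of pro-transglutaminase, without increasing how much enzyme is made.

Similar biomass and combined precursor and mature protein argue against better growth or greater secretion. The gels instead show more of the same pool reaching the mature form early, which accounts for the doubled activity at 36 hours. By 72 hours the other cultures have processed their precursor too, so activities converge.

Could the accompanying anions or added ionic strength be responsible? A general salt effect should also appear with sodium nitrate, which adds the same 30 mM ionic strength as ammonium chloride, yet nitrate does nothing. An anion effect would require 30 mM chloride and 15 mM sulfate to give the same doubling independently, in a medium already containing roughly 10 mM sulfate. Their shared 30 mM ammonium explains the matching responses much better.

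The ammonium cultures therefore probably gain activating protease activity sooner, although these measurements do not distinguish more protease from more active protease. In practice, either ammonium salt gives earlier activity with the same final yield.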